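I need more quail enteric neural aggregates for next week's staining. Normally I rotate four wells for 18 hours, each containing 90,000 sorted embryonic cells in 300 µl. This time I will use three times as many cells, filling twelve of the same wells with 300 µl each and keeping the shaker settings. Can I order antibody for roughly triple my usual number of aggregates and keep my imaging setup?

Budgeting for a flood of tiny aggregates would waste antibody here. Size falls and number rises disproportionately when these cells are concentrated beyond roughly 0.5 million per ml. Your cells and total volume both triple, leaving every well at the usual 0.3 million per ml.

Go ahead with simple scaling. Multiply your usual count per well by twelve, and order three times the antibody plus your normal allowance for pipetting losses. Harvest at 18 hours and keep your objective, since diameters should stay within their familiar range.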